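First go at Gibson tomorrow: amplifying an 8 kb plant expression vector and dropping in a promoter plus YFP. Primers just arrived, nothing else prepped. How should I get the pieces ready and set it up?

I'd amplify all three pieces in the morning, then assemble and transform in the afternoon. Today, check that neighbouring fragments share 20 to 40 bp, resuspend the primers to 100 µM and make 10 µM working stocks. Make sure you have DpnI, assembly mix, selective plates and competent cells, ideally at least 10⁸ cfu/µg.

Run 50 µL PCRs with Q5 or similar, using 1 ng of plasmid template, 0.5 µM of each primer and 25 to 30 cycles. Calculate annealing temperatures from the template-binding portions only. Allow 30 seconds per kb, or four to five minutes for the vector. If the promoter comes from genomic DNA, use about 50 ng and 35 cycles.

Check 5 µL on a gel. Add 1 µL of DpnI to each plasmid-templated reaction for an hour at 37 °C to destroy the template, then column-purify and quantify. Gel-purify only if there are extra bands. If the vector won't amplify, try an annealing gradient with 3% DMSO, or split it into two overlapping halves. Digesting it is better if sites match your overlaps, since that avoids PCR errors.

Combine 100 ng of vector (about 0.02 pmol) with 0.04 pmol of each insert, which is roughly 20 ng of YFP and 26 ng per kb of promoter. Bring this to 10 µL, add 10 µL of 2× mix on ice and incubate at 50 °C for an hour. Include a vector-only reaction to measure background.

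Transform 2 µL into 50 µL of cells, recover for an hour in SOC, and plate a tenth and the remainder separately. Check the bacterial marker on the map, as it often differs from the plant one. Freeze the leftover assembly in case you need to retransform.

Screen about eight colonies by junction PCR or digest, and send two positives for whole-plasmid sequencing, since the backbone was amplified too.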